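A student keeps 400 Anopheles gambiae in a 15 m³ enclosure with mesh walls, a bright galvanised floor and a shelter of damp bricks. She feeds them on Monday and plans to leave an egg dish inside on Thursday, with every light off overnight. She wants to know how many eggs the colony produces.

The shiny floor matters most, because it surrounds a small, unlit dish.

**Why might her count mislead?** In darkness, females often lay on reflective metal, probably because it resembles water. The dish then understates production.

**What should she change on Thursday?** She should place the dish beside the bricks and keep a dim lamp trained on it from dusk until morning, leaving the room cycle unchanged.

**How will she know it helps?** The evidence is limited, so she should compare the dish's share of all eggs, floor included, with and without the lamp.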